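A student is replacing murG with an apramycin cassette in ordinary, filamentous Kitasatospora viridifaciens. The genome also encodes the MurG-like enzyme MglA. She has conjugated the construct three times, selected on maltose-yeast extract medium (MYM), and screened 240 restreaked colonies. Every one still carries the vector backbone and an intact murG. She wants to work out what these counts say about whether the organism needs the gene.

All 240 colonies were screened on one medium. To be counted, a mutant must arise, survive becoming established, and keep growing:

Expected mutants = deletion events × P(establishment on that medium) × P(continued growth).

Essentiality concerns the last factor, but a zero can come from any of them. For murG, establishment can fail on MYM even though an established mutant grows normally there, using MglA. Screening more colonies barely helps if that factor is near zero, so change the recovery medium.

Select at 30°C on L-phase medium (LPMA), which contains 20% sucrose, using 50 µg/mL apramycin and nalidixic acid against the donor. Allow one to two weeks. The gene disappears at the second crossover, so keep restreaking on LPMA until colonies are resistant and backbone-free. Exclude residual murG by sensitive PCR, because these cells carry multiple chromosomes. Then move promptly to MYM to test continued growth, since prolonged osmotic stress can select wall-free variants.

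The evidence is qualitative and the mechanism unknown. Parallel MYM selection, with a dispensable deletion as a control, checks the medium effect.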